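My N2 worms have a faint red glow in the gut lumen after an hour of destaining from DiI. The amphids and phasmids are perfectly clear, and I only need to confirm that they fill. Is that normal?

Yes, that's normal. The worms swallow DiI while they soak, and some often lingers in the gut after an hour on food. Since the amphids and phasmids are clearly labeled, you can score them as filling now, with no further destaining.

If you want a cleaner picture, give them another hour or two on a fresh seeded plate in the dark. Feeding clears more of the gut dye while the neurons stay bright.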